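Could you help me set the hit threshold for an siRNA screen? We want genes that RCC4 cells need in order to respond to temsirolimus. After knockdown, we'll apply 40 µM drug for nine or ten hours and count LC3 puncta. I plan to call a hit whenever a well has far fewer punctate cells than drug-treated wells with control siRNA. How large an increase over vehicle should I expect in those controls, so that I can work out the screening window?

Expect a decrease. At this dose, active temsirolimus lowers the share of RCC4 cells with more than 20 puncta at 9 hours, probably by speeding autophagosome clearance. A knockdown that prevents this response would leave more punctate cells than your treated control, so your rule would miss it.

1. Establish the direction and size of the change with a trusted batch, using your transfection conditions and exact harvest time. Take the window from at least three runs against vehicle, without chloroquine.

2. Blot parallel wells, also without chloroquine, since it can partly restore S6 phosphorylation. Require loss of phospho-S6 with total S6 unchanged. If phosphorylation persists, check the drug and dosing before going on.

3. Accept the screening batch if it meets that requirement and its LC3 change lies within the trusted batch's limits.

4. Give every siRNA its own vehicle well, because knockdown may shift resting puncta.

Once the pilot confirms the fall, call hits where the drug-induced drop is reproducibly smaller than with control siRNA.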